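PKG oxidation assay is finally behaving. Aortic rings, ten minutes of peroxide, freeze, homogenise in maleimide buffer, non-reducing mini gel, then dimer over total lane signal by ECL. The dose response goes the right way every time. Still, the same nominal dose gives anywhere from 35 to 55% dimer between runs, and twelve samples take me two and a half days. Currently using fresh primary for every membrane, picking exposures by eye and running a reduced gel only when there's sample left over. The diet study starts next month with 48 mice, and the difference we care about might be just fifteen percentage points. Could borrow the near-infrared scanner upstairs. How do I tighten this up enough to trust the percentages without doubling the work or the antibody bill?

Borrow the scanner. ECL exposures picked by eye are your likeliest source of variation, because saturation of either band distorts the percentage.

1. Validate once with a twofold dilution series, using low-fluorescence PVDF and an 800 nm secondary at about 1:15,000. Fix the load, transfer, scan settings and background subtraction, then calculate dimer/(dimer + monomer), since whole-lane signal adds noise.

2. Freeze single-use aliquots of untreated and mid-dose pooled lysate for every gel. Aim for agreement within about five points over three runs. If the pools hold steady while rings vary, look at treatment and handling.

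3. Make peroxide dilutions and maleimide buffer fresh, and standardise ring size, bath volume and time to freezing.

4. Try reusing primary two or three times, refrigerated in BSA with 0.02% azide, checking performance against the pools.

5. Replace occasional reduced gels with a planned subset from each diet to confirm that the dimer collapses. If monomer plus dimer holds steady across doses and matches the reduced signal, ordinary densitometry should do. A large shortfall could mean poor dimer transfer, or possibly oxidised monomer hidden from the antibody, which inflates the percentage. If transfer is fine, measure that split once on a diagonal gel (separate unreduced, reduce the excised lane, then rerun and blot).

6. Run four 15-well gels in parallel, each with twelve samples, two pools and a ladder. Balance diets across gels and harvest days, and quantify blind.

With two groups of 24, even a between-mouse SD of 15 points gives roughly 90% power for your difference. If the scanner falls through, use a digital ECL imager with saturation warnings.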